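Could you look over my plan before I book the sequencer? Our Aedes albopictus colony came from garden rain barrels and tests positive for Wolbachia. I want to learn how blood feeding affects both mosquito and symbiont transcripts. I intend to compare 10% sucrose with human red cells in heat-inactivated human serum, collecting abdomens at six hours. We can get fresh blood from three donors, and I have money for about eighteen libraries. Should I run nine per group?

Spend those libraries on three groups, adding a matched unheated meal. Heating disables components that normally stay active in the midgut. It can shift hundreds of host genes and erase a rise in Wolbachia transcripts, however well you replicate.

1. Split each donor's serum. Heat half at 56°C for 30 minutes, and keep half fresh or promptly frozen. Check complement activity by hemolysis assay.
2. Mix each half 1:1 with the same washed red cells.
3. Feed both meals and sucrose in parallel. Collect six pools of five abdomens per group, balancing donors across the blood meals.
4. Deplete ribosomal RNA, since poly(A) selection loses bacterial transcripts. Divide Wolbachia reads by host-mapped reads and multiply by one million.
5. Estimate all three contrasts with confidence intervals. Unheated versus sucrose best answers your question, unheated versus heated isolates heating, and heated versus sucrose describes the processed meal.
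6. Verify with groEL RT-qPCR against RP49, adding DNA qPCR to check bacterial numbers.

The Wolbachia evidence is narrow, so measure the effect in your colony without assuming that complement causes it.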